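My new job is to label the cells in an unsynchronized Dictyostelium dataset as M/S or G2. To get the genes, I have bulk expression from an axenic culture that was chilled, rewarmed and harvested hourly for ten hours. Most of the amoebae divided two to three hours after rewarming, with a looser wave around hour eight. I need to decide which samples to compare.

A quick contrast centered on the first division could have me calling growing G2 cells M/S. Transcripts lead visible division, so growth genes are already peaking at hour 3. Moving earlier won't help, because hour 1 poorly reproduces the normal M/S program. I'll exclude hours 0–2 and keep genes that peak at 5–7 hours, ahead of the second division, and are significantly higher than at hour 3. These timings have thin support, so I'll confirm that my unsynchronized cells' M/S markers peak in that window.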